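Moss creeps into pots of grass left outdoors. Sequence the soil, add up the fungi labelled plant pathogens, and a treatment may seem to change disease pressure on the grass. Yet one fungus can drive the difference, and it probably lives on the moss. The category is wider than the question.

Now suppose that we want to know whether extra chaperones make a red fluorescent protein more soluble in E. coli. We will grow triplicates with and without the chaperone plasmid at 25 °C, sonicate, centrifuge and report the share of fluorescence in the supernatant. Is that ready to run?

Ask what else qualifies for our category, because every unintended member raises the total. We mean dissolved molecules, as the ecologist means grass pathogens, but we count anything fluorescent that fails to sink. Our moss fungus would be suspended aggregate. If it inflates the cultures without extra chaperones, we could dismiss a treatment that works.

The ecologist can sort the reads afterwards. We can't sort a fluorescence reading, so we must act earlier. These proteins can shine while aggregated, and sonication can carry them into the supernatant, probably by shattering the clumps. So omit it. Rock the cells for 15 minutes in B-PER, a mild detergent, at 4 mL per gram. Spin above 20,000 × g for 10 minutes, resuspend the pellet to equal volume, and compare the fractions of fluorescence extracted. Not every lab sees this bias, so check by lysing a few split cultures both ways, with soluble mEGFP to confirm that both methods open the cells.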